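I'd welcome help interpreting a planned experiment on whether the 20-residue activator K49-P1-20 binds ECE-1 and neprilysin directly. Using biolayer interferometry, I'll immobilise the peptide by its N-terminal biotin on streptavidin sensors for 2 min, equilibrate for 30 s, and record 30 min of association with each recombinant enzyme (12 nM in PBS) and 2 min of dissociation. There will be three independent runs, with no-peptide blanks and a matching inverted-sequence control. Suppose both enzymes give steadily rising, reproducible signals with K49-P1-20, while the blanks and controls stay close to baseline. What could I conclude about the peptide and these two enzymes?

A slowly rising signal could come from drift or nonspecific adsorption, especially with a short equilibration and no carrier protein. To explain your result, however, these would have to affect only the K49-P1-20 sensors. The blanks cover sticking to the sensor, while the inverted peptide covers composition, net charge and the biotin attachment. Provided both peptides load comparably, which the loading traces will show, this explanation is unlikely.

Both enzymes are peptidases, so they might also cleave the tethered peptide. Cleavage would remove mass, though, and would not readily produce a sustained rise.

The real limit is quantitative. One concentration, no plateau and only 2 min of dissociation will constrain the rates poorly, and rebinding or avidity, particularly with dimeric ECE-1, could exaggerate the apparent affinity. None of this undermines the existence of binding.

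You could reasonably conclude that K49-P1-20 binds both recombinant ECE-1 and neprilysin directly, in a sequence-dependent way, under these conditions. That is consistent with activation through direct contact, although it does not locate the site or prove that mechanism. For affinities, or to rank the enzymes, you would need a concentration series with lower peptide loading and longer dissociation.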